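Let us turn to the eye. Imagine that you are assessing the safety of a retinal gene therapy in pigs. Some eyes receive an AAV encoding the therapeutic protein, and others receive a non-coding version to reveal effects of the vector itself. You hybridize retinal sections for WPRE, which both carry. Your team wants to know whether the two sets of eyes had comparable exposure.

Before you measure brightness, predict what you will see. Coding RNA should fill cells, while non-coding RNA should leave dim pinpoints. That gap can persist with extra control vector, even when the protein kills neurons, so dimness cannot establish underdosing.

Map the territory containing labeled cells, pinpoints included, and divide its area within your target by the target's area. To compare amounts, assay vector DNA before any degeneration. We are extrapolating from scant evidence in brain, so check the pattern in pilot retinas alongside an uninjected eye.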